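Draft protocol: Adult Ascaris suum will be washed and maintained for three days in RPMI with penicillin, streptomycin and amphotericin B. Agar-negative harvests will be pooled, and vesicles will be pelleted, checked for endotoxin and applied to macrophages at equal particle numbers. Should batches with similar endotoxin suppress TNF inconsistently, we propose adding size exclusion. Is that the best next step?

Comments: The draft treats two selective negatives as covering every contaminant. Whatever lacks the traits being tested stays invisible, much as long tandem arrays do to genome software that seeks other kinds of repeat.

The candidate here is mycoplasma. Varying loads could alter particle doses and TLR2 stimulation, and purification would get the blame. It can persist despite washing and these drugs, escape both tests and co-purify even with size exclusion. Revise as follows.

1. Test retained medium by mycoplasma PCR.
2. Add 10 µg/mL ciprofloxacin to the drug mixture for four 15-minute and three one-hour washes of fresh worms.
3. Include 5 µg/mL throughout culture, renewing it daily.
4. Assay each day's harvest for mycoplasma alongside plating, and pool only double negatives.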